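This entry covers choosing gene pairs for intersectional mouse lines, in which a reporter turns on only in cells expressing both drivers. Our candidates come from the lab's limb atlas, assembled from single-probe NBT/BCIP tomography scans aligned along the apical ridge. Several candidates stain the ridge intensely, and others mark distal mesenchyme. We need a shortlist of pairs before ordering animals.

1. Flag pairs that overlap just beneath a dark ridge. The stain hides this landmark, and its signal maps inward, creating shared voxels without shared cells.
2. Remap those ridge genes using a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde. This preserves the anatomy and can lessen false overlap.
3. Map known markers of each separate layer, because the remaining error is unmeasured. Give no credit for overlap of similar depth.
4. Require double labelling in one limb before ordering, since even fluorescent atlases cannot reliably resolve adjoining layers.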